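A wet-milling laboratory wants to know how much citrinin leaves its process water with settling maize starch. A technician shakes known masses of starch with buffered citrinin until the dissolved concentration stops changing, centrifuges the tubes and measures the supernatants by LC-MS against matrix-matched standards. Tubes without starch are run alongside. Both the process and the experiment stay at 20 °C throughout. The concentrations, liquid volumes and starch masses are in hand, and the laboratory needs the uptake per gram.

Write the mass balance first, because each supernatant reading represents what the starch left behind. A tube of liquid volume V without starch holds C₀V of dissolved citrinin. With a starch mass m, it holds CₑV at equilibrium. If nothing is destroyed, the difference lies on the solid, so C₀V = CₑV + qm. The uptake per gram is therefore q = (C₀ − Cₑ)V/m. Concentrations in µg/mL, volume in mL and mass in grams give q in µg/g.

This reasoning fails when citrinin is heated with carbohydrates at baking temperatures. It then degrades as well as binding, so disappearance cannot measure attachment. That situation calls for heating real starch, digesting it with α-amylase and seeking conjugates that have lost water and CO₂, such as m/z 369.154.

Here everything stays at 20 °C, so that thermal chemistry is absent and the ordinary depletion calculation applies without digestion. Take C₀ from the starch-free tubes to allow for handling losses, calculate q for each sample, and plot it against Cₑ to obtain the sorption isotherm.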